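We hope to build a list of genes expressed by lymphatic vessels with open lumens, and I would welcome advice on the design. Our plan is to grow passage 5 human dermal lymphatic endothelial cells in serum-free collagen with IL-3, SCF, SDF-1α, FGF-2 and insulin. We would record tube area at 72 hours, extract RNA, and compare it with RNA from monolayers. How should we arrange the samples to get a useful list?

Ordinarily you would sequence those gels as planned, but that medium gives lymphatic cells mostly cords that appear to be disintegrating, so your list would describe the wrong structures. Include 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin from the first feed, renewing everything at 48 hours. Open, branched networks form within your three days. Treat the monolayers identically, so that drug exposure does not differ between groups. Confirm lumens in parallel gels with CD31 confocal cross-sections, and sequence the drug-supplemented cultures.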